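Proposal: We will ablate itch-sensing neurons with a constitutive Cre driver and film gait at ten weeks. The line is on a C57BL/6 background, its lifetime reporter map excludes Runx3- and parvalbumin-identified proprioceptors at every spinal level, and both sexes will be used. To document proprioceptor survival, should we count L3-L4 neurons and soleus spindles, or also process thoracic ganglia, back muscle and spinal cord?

Review: One gene decides which cells die here, and such labels often extend to populations nobody surveyed. CD4, for instance, is absent from mouse marginal zone B cells but present on most of those in rat spleen.

For that to mislead you, the driver must reach some proprioceptors. Trpv1-Cre does, because embryonic expression marks a group that supplies back muscles and contacts the median motor column. With that line, normal legs and lumbar counts cannot establish sparing, and the trunk must be examined.

Your driver's map already covers the whole lifetime and every level, with proprioceptors identified independently. There is no marked subgroup for a lumbar sample to miss. Take the first option: count parvalbumin neurons per L3-L4 ganglion and innervated soleus spindles against littermates, and proceed to filming.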